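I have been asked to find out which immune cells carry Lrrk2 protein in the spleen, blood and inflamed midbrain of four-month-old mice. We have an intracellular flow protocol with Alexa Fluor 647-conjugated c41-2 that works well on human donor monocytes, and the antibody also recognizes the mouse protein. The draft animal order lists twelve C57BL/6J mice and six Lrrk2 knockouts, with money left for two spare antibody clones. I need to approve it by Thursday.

I must order BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466) alongside the knockouts. Cultured mouse macrophages hold roughly one-fifth of the human amount, so wild types may stain like knockouts whichever clone I buy. Transgenic macrophages reach about human levels.

For each population, I will subtract the knockout median fluorescence from the transgenic median in the same run, and report the result as overexpression. The evidence is thin, so I will also stain spleens from a few nontransgenic littermates to see whether native protein is detectable.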